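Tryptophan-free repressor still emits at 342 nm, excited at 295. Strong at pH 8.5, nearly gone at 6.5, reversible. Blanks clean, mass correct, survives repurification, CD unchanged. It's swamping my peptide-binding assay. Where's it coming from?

My best bet is tyrosinate. Ordinary tyrosine barely absorbs at 295 nm and emits near 303 nm, but the deprotonated form absorbs well there and emits around 340 nm, much like tryptophan. Its usual pKa is about 10, but nearby positive charges, common in DNA-binding proteins, can lower that enough to give your reversible signal with no change in mass or fold.

The next possibility is a tyrosine that loses its proton only after excitation, to a neighbouring carboxylate or a buffer base. A tryptophan-containing contaminant comes a distant third, since it should decline on repurification and would rarely switch off at pH 6.5.

To tell them apart, record absorbance spectra at equal concentrations at pH 6.5 and 8.5 and subtract them. Ground-state tyrosinate gives difference peaks near 240 and 295 nm, with one fully ionized residue adding about 0.12 at 295 nm for 50 µM protein in a 1 cm cell. If you see them, titrate A295 against pH alongside free tyrosine, fit the pKa and check that the emission follows it. If absorbance hardly changes and the excitation spectrum of the 342 nm band resembles ordinary tyrosine, suspect excited-state transfer. Dilute the buffer at constant salt, and if the signal falls, use that weaker buffer. Single Tyr-to-Phe mutants can identify and remove the source, though you'd need to recheck binding.

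For the assay, the simplest fix is to work at pH 6.5 to 7, provided the peptide still binds. Moving excitation to 300 nm is unlikely to help, because tyrosinate absorbs there too. Don't rely on subtracting a protein-only blank either, since binding could shift that tyrosine's pKa.

If you need pH 8.5, put fluorescein on the peptide and measure anisotropy, exciting near 490 nm and reading at 520 nm, where the repressor is invisible. Titrate protein into about 10 nM labelled peptide, then compete with unlabelled peptide to check that the dye isn't driving binding. If it is, have the peptide made with 7-azatryptophan in place of tryptophan. Excite at 310 to 320 nm, beyond most tyrosinate absorption, and read near 380 nm, checking that the repressor alone gives no band and the peptide still binds.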